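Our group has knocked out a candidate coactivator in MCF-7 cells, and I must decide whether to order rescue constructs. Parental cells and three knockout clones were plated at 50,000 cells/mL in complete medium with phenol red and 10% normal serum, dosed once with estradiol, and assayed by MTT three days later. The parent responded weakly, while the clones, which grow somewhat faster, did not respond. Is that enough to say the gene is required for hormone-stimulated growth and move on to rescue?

It is not enough yet. In unchanged medium, secreted factors accumulate and suppress the estradiol response, and faster-growing clones may condition their medium sooner. That could mimic a requirement for your gene. Serum estrogen is probably too low to explain the flat readings.

Reseed every line at about 10,000 cells/mL. The next day, remove all the medium and replace it with fresh, warm medium containing 1 nM estradiol or matched solvent. Do this again every 24 hours in all wells. Extra hormone or a top-up cannot substitute, because the old medium remains.

Include unchanged wells and a second density, and read on days two and three while cultures are subconfluent. For each line and condition, calculate (treated − blank)/(vehicle − blank), then verify with cell counts. Evidence for this approach is limited, and the gain varies among subclones, so measure it in each of yours.

Order the constructs if the parent responds clearly under daily replacement while the knockouts remain impaired. If the knockouts recover fully, the original difference does not show that the gene is required.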